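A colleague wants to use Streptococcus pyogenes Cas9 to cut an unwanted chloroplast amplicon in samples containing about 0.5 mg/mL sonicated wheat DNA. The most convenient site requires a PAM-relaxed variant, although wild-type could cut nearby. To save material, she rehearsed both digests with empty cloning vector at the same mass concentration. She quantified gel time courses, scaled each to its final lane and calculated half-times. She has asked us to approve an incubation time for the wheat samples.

The rehearsal cannot set that time, because sheared genomic DNA can inhibit Cas9 far more than the same mass of plasmid. Near this dose, a relaxed variant may make no detectable product. Wild-type may show much the same fast-phase half-time as in vector while cutting only a small share of the target. Scaling to the final lane would conceal that loss.

She should run separate dilution series of wheat DNA and vector, at 0, 0.01, 0.05, 0.2 and 0.5 mg/mL. Each background is mixed with the amplicon before ribonucleoprotein goes in, and samples are taken from seconds to two hours. She should then fit the cleaved fraction of total amplicon to two rising exponentials with free amplitudes, or one if the slow phase is unclear. The amplitudes tell her how much will be removed, and the rates tell her when. A flat trace calls for less wheat DNA before a longer incubation.

These expectations rest on salmon sperm DNA and a single plasmid, so her own series must establish how strongly wheat DNA inhibits.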